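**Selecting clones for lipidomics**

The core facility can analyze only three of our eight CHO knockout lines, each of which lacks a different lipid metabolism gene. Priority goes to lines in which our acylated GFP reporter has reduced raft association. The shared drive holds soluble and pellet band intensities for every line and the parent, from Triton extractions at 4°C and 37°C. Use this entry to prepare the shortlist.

Do not reject any line using those intensities alone. They can reveal a complete loss of association, but a partly impaired line may pellet normally in the cold and dissolve normally in the warmth. You could discard your best candidates.

1. **Establish a discriminating temperature.** Survey the parent at several settings, beginning with 20°C, which is only a provisional guide. Take the setting at which solubilization barely starts, because impaired lines should release much more there. Keep it and the timing constant for the whole panel.
2. **Repeat the panel at three temperatures.** Retain 4°C and 37°C for quality control, include cytosolic GFP cells for each line, and grow at least three biological replicates.
3. **Extract uniformly.** Incubate washed, exponentially growing cells for 10 minutes at 10⁷/mL in 150 µL of PBS containing 1% Triton X-100. Equilibrate the buffer and use a controlled block, or temperature drift may reorder the candidates.
4. **Separate the fractions.** After 5 minutes at 1,000 × g, remove the supernatant and clarify it for 10 minutes at 17,000 × g at the extraction temperature. Restore the first pellet to 150 µL with extraction buffer so that volumes match.
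5. **Blot equal portions.** Supplement each with 50 µL of 4× sample buffer, heat to 95°C for 5 minutes, and run 35 µL.
6. **Exclude faulty runs.** Insoluble free GFP signals poor lysis or carryover. Parental reporter should be insoluble cold and soluble warm, and failure to dissolve points to aggregation or cytoskeletal binding.
7. **Rank at the intermediate setting.** Compute background-corrected pellet/soluble ratios and compare each line with the parent by Welch's t-test, allowing for multiple comparisons. Favor large, reproducible decreases.
8. **Image the finalists.** A mislocalized reporter can also become soluble.

Describe the submitted lines as having reduced detergent resistance, an indirect measure of raft association. Their lipids may still prove normal, because altered acylation or anchoring proteins can produce the same shift.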